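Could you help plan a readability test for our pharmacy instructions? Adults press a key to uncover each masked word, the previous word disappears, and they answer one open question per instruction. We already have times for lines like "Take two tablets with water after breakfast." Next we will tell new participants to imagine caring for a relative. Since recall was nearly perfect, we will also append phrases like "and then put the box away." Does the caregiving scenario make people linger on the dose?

Collect a new control group that reads the extended instructions too. Lengthening a sentence in this display can cut time on its unchanged words by about a quarter, even when they precede the addition and recall is always tested. Against your old data, a scenario that really increases attention to the dose could appear to reduce it.

1. Randomize people to caregiving or neutral framing, with identical instructions to read. This matters most.
2. If length also interests you, cross framing with randomly assigned short and long versions, ideally varying length within people as well. Hiding upcoming dashes would check the untested idea that readers ration time according to what they see coming.
3. For that length comparison, analyze shared words with log(RT) ~ length * trial + (1 | participant) + (1 | item), adding framing and any supported random slopes. Standardize trial, and code short as −0.5 and long as +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1).
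4. Refit without formerly final words, such as "breakfast," and words immediately following any insertion. A surviving difference cannot be put down to those local changes alone.
5. Model accuracy across trials with a logistic mixed model. Quickening with better recall suggests learning, whereas quickening with poorer recall suggests disengagement.
6. Give all groups the same trial count, fillers and proportions of dose and timing questions. People speed up most on words you never ask about, although this matters much less than length.

The evidence comes from nonrandomized comparisons in one language, without fillers, so use step 2 to check the size for your instructions. It is not established for mixed-length lists, hidden-length displays, eye-tracking, verbatim recall or additions that make the grammar harder.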